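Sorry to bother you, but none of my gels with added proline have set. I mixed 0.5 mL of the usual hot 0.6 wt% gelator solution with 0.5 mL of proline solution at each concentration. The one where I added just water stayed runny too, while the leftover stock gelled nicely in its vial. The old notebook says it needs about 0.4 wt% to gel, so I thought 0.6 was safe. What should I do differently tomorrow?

Mixing equal volumes halved your gelator to 0.3 wt%, below the 0.4 wt% it needs. Your water control was a good call, as it shows that dilution alone is enough to stop it setting.

For tomorrow:

- Make a 1.2 wt% stock (12 mg/mL) and mix 0.5 mL with 0.5 mL as before. The proline is halved too, so prepare it at twice your target concentration.
- If that stock won't dissolve, mix 0.9 mL of 0.67 wt% gelator with 0.1 mL of proline at ten times the target.
- Warm the proline solutions and vials first, so nothing sets during mixing.

Include the water control again and let everything cool undisturbed. If the control sets and a proline sample doesn't, you're seeing a real effect of proline.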